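On a hasty reading, I would have thrown out any transposon insertion seen from only one end. But when insertions in pooled plants are located by PCR, their two ends can yield wildly different read counts, probably because local sequence affects amplification and alignment. Real insertions get discarded, even in deep data. My note to myself is that equally present DNA needn't be equally recovered.

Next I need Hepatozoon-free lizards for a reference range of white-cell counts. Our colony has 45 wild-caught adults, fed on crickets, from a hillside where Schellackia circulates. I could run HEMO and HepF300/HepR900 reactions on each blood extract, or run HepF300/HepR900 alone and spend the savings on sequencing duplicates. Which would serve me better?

The second option has me declaring something absent because one amplification of mixed DNA didn't show it. A small advantage in each cycle compounds until the weaker template is invisible, and a duplicate has the same preference. The unseen parasite would be my missing insertion end, and I would admit infected lizards to the reference group.

The match isn't exact. Either end proves the same insertion, so the plant people can simply relax their filter. My two templates are different organisms, and seeing one settles nothing about the other. I need another assay.

The known quirk is that HepF300/HepR900, despite being designed for Hepatozoon, favour eimeriorinids such as Schellackia in a co-infection, leaving a clean trace with no hint of Hepatozoon. So I'll take the first option, since HEMO is hemogregarine-specific. Each Schellackia read goes down as "Hepatozoon undetermined" until that result arrives. Gamonts on a smear will disqualify an animal, but I'll write "not detected" only after a negative HEMO test.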